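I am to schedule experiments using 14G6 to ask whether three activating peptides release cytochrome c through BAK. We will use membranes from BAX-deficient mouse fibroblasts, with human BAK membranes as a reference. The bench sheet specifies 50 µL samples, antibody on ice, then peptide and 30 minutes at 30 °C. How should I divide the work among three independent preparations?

The obvious worry is that BAX could release cytochrome c in BAK's place, but these cells have none.

What catches my eye is that a routine suited to the reference is being applied to something of different origin. Anything with other requirements will underperform, and will do so in every replicate. I remember that newborn mouse pituitary cells form far more organoids than adult cells, yet the medium optimised for adults hides nearly all of that advantage.

My equivalent of the adult medium is the ice bucket. 14G6 binds human BAK adequately there, but is slower on mouse BAK, possibly because a loop has to give way. The peptides would activate unbound BAK, and I might conclude three times over that they act independently of it.

So each day needs a 30-minute slot at 30 °C, with 5 µg of antibody per sample, before any peptide goes in. I will book a pilot first, comparing cold and warm pre-incubation in both species with a known BAK activator and a native gel shift. If the mouse block is partial, I will extend the incubation until binding plateaus, then increase the antibody. After that, each preparation gets all three peptides on one day, with the warm pre-incubation and equally warmed peptide-free controls, with and without antibody.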